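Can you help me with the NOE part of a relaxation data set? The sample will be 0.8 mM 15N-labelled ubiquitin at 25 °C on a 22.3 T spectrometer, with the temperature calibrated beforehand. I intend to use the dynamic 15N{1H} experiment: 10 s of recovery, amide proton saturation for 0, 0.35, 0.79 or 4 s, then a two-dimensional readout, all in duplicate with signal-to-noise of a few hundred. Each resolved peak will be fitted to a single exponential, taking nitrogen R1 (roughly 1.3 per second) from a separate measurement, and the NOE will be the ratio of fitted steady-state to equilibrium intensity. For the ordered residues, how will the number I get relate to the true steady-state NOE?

It should match the true steady-state NOE closely, to within roughly 0.01 for well-resolved, ordered residues.

Four saturation times might seem few for an exponential, but with R1 supplied separately you are fitting only two intensities to eight measurements, and the times are well placed. The zero point measures the equilibrium intensity directly. At 1.3 per second, the 0.35 and 0.79 s points lie about 37% and 64% of the way to steady state, and the 4 s point is about 99.5% of the way there. For an NOE near 0.8, that leaves only about 0.001 of the equilibrium intensity to extrapolate, so a modest error in R1 has little leverage. The 10 s recovery is also ample for ordered amides in ubiquitin, so the starting intensity is a sound reference.

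With duplicates and signal-to-noise of a few hundred, the random error should be roughly 0.003 to 0.005. Extra time points would add little beyond more signal averaging, so you can use the fitted ratios as your steady-state NOEs.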